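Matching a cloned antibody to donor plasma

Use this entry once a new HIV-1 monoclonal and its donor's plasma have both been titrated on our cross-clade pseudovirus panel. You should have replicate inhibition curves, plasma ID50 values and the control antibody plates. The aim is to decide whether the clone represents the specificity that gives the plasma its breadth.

1. Fit plateaus freely, and if several fall near or below 50%, score every virus by the concentration giving 20% absolute inhibition (IC20). IC50 misses partial neutralization and can demote a correctly matched clone.
2. Require no IC20 from irrelevant antibody and no broad coverage from weak neutralizers, because this cutoff is only lightly tested. Raise it if noise crosses it.
3. Compare IC20 with plasma ID50, tying resistant viruses last in potency. Shared specificity predicts overlapping positives and a strongly negative Spearman correlation.
4. Confirm that antibody-resistant epitope mutants lose plasma sensitivity, since correlation is indirect.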